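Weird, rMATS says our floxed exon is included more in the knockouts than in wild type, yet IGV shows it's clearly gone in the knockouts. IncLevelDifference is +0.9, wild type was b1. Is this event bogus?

The event is fine, and it agrees with IGV. rMATS calculates IncLevelDifference as the mean of IncLevel1 minus the mean of IncLevel2, so with wild type as b1, +0.9 means inclusion is 90 percentage points higher in wild type. That's just what you'd expect from deleting the exon. It's easy to read backwards because expression results are usually given as knockout relative to control.

You can see it in the same row, where IncLevel1 should be near 1 for your wild types and IncLevel2 near 0 for your knockouts. A little remaining inclusion in a conditional knockout usually comes from cells that didn't express Cre or didn't recombine.

The same convention applies to the rest of your results, so positive skipped-exon values mean more skipping in the knockout, and positive retained-intron values mean more retention in wild type. There's no need to rerun anything. If you'd prefer knockout minus wild type for figures, add a clearly labelled column with the sign flipped, and leave the P values and FDRs as they are.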